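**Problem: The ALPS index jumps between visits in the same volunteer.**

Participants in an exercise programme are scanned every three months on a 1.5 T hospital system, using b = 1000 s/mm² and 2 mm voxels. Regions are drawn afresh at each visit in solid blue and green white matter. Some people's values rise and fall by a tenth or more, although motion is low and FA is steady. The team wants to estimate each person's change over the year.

Reporting these jumps as changes in fluid movement could credit exercise with an effect of region placement. A small shift can bring in left–right crossing fibres, which increase Dxx while colour and FA look much the same. In a simple model, a 10% share of such fibres in one region adds roughly 0.1 to the index.

**Remedy:** Map the ratio of the middle to the smallest tensor eigenvalue at every visit, and blank the colour FA image where it exceeds 1.8. This cutoff has little testing across scanners, so verify that it removes known crossings and preserves coherent tracts on yours, then hold it constant. With visit order hidden, place 2 × 2 voxel regions in both bands bilaterally, level with the lateral ventricle bodies, avoiding blanks and lesions.

**Check:** Overlay the original regions. If the high visits sampled blanked voxels, crossings are a plausible cause. Report both trajectories, because blanking can discard real perivascular signal and misses small or shallow crossings. Even a stable result is not a validated readout of glymphatic function.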